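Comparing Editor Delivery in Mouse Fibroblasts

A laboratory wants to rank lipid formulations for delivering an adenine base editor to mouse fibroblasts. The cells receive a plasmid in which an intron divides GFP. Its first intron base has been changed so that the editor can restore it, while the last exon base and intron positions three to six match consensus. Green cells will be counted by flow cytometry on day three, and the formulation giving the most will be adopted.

The telling detail is that both donor flanks still match consensus. In this context a lone donor substitution leaves many cells green without any editor, although it would cripple a typical gene. The flanks probably preserve U1 pairing, and abundant plasmid makes imperfect splicing visible. The ranking could therefore mostly reflect reporter uptake.

Rebuild the sensor with two hits, either both donor bases or one donor base and a flank. Arrange for a single edit to leave a tolerated one-hit state, which need not have a canonical donor.

Clone several candidates and their predicted products, and transfect each without editor, including the parent and a transfection marker. Retain a pair that is at background before the edit and strongly positive after it. This check matters because the rule rests on a single intron in two cell lines.

Score each formulation as percent positive with editor divided by percent positive for the cloned product, identically gated, and report intensity. Verify that nickase alone gives nothing, sequence the edited plasmids, and test cloned bystander products.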